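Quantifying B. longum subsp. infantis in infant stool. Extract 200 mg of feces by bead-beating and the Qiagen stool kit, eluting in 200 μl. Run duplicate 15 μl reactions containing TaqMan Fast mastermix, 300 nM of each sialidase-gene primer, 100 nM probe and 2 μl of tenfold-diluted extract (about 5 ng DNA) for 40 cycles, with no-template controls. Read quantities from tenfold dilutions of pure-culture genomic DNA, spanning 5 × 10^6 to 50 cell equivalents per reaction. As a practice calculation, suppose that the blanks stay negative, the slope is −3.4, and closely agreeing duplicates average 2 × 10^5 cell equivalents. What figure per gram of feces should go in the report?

The measured value lies within the standards, and a slope of −3.4 corresponds to about 97% efficiency. Each reaction contains 2 μl of a tenfold dilution, equivalent to 0.2 μl of the 200 μl eluate. That is one thousandth of the extract, representing 0.2 mg of feces.

If the final figure proved wrong despite good controls, one candidate would be the fecal background, which neither the standards nor the blanks contain. A twofold error would need a shift of about one cycle. However, 5 ng is a very light DNA load, and the extract has been both purified and diluted against inhibitors. The target is also abundant: at roughly 3 fg per genome, 2 × 10^5 genomes weigh about 0.6 ng, or 12% of the DNA present, which is plausible for a colonized infant. Such a small excess of other DNA is unlikely to shift amplification appreciably.

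Further back lies extraction, which the standard curve cannot see either. Recovering only half the target DNA would halve the result while leaving the duplicates in agreement. Bead-beating deals with the main hazard, the tough bifidobacterial wall, so ordinary losses are more likely than an order-of-magnitude failure. They call for stating the units carefully, and give no basis for applying a correction.

The extract therefore contains 2 × 10^5 × 1,000 = 2 × 10^8 cell equivalents from 0.2 g. The report should give 1 × 10^9 B. longum subsp. infantis cell equivalents per gram of wet feces (9.0 log10 per gram), uncorrected for extraction recovery.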